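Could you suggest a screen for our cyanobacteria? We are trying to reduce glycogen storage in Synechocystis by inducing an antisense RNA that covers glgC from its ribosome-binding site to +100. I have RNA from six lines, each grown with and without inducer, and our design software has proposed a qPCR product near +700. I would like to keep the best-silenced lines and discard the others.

Keep every line until you have measured across the edge of the antisense target. RNA near +700 may persist after the paired stretch is lost, so that assay could reject your best line. A product entirely within the target would pick up the construct and its transcript.

Anchor one primer inside, near +20, and its partner outside, near +180. Only glgC supplies both sites. Run the +700 assay alongside it, because findings vary between laboratories and Synechocystis may simply destroy the whole message. If so, the two will agree.

Use random-primed cDNA from DNase-treated RNA, ideally from two harvest times. Rank lines by the edge-spanning product's fraction remaining, 2^(−ΔΔCt), where ΔΔCt is induced minus uninduced after subtracting reference Ct values. Never average the two positions.

Verify that pure plasmid gives no meaningful product, that inducer leaves an empty-vector line unaffected, and that a 1:1 blend of induced and uninduced RNA reads halfway between them on a linear scale. Where neither position drops, confirm antisense expression with a vector-to-insert pair and test GlgC activity.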